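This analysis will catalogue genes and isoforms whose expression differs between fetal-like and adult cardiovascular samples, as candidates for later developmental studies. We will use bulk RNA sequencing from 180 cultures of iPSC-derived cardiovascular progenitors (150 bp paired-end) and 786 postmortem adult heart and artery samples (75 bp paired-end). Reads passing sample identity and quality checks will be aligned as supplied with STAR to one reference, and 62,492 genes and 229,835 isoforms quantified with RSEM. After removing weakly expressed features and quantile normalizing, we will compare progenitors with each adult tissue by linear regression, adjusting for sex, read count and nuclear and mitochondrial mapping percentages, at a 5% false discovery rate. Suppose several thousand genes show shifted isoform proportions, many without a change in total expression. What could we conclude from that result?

Let's start with what RSEM relies on. It shares ambiguous reads among annotated isoforms, and its estimates compare well when libraries have similar read lengths and coverage. Here every progenitor has 150 bp reads and every adult has 75 bp reads. Longer reads cross more junctions and distinguish more isoforms, so the same RNA can be apportioned differently, especially where isoforms are similar or the annotation is incomplete.

How much would that matter? Gene totals are fairly robust, apart from paralogues and pseudogenes, but isoform proportions are much more sensitive. With hundreds of samples, a consistent shift of a few percentage points can be significant, plausibly across very many genes. Reassigning reads within a gene also produces exactly our pattern of changed proportions with unchanged totals. Neither quantile normalization nor our covariates removes this, and we cannot adjust for read length because it coincides with stage.

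We also assume comparably intact RNA. Postmortem tissue is usually more degraded than fresh cultures, and with poly(A) selection the resulting 3′ bias can imitate isoform switching.

So we could conclude that the isoform estimates differ between datasets, but we could not yet call those thousands of genes developmental switches. Many may be real, mixed with a substantial artefactual share. We should trim the progenitor reads to 75 bp, realign and requantify, using trimmed versus untrimmed results to measure the artefact. Then we should check coverage bias and retain sizeable shifts supported by junction reads. Those are reasonable candidates, though they may still reflect culture or cell composition.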